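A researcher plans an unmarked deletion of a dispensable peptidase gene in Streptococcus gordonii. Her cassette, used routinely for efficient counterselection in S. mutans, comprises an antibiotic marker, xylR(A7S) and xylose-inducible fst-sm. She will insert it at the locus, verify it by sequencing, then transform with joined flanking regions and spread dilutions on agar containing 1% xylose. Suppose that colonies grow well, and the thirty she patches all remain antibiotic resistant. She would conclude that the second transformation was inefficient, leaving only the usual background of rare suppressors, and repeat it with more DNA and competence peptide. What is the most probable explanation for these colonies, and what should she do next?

What do thirty resistant colonies tell me? They show that cassette carriers grew on xylose. They do not show that those carriers are rare. Poor transformation could let suppressors dominate, but I would then expect few colonies relative to the cells plated. Good growth across dilutions suggests that killing is weak.

Could the cassette have been broken from the start? Sequencing makes that unlikely. Could the deletion be lethal? The gene is dispensable, so I dismiss that. S. gordonii is also readily transformable, and the first insertion will have shown that this strain takes up DNA.

What must the cells do for the selection to work? They must take in xylose, hold enough to relieve XylR, and make enough toxin to damage their membranes. Success in S. mutans guarantees none of this in another species. Could they be changing the plate as they grow? A crowded population might lower the inducer level or shelter survivors. But 1% is a lot of xylose, and well-separated colonies would argue against that. Poor uptake, weak expression or tolerance of this Fst peptide seems more plausible. I cannot tell which from these facts.

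Would more DNA and competence peptide help? Not much. Transformants would remain a minority among carriers that also grow.

My best reading is that the counterselection works poorly in S. gordonii, and these colonies are mostly ordinary carriers with intact cassettes. I think that is likely, but it is unproven. Before transforming again, she should plate serial dilutions of the untransformed cassette strain with and without xylose, alongside an S. mutans carrier. Similar counts on both media for S. gordonii alone would confirm it. She should then change the counterselection, for example to mutant pheS with chlorophenylalanine, and check killing first. Only a drop of several orders of magnitude on xylose would justify her planned repeat.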